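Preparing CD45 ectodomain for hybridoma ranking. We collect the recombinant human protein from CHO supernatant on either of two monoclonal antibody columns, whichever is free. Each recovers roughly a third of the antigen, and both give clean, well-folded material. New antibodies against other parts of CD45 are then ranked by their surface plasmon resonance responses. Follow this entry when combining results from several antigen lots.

Recovering only a third of such a heavily glycosylated protein suggests that each column may keep different glycoforms, altering even distant epitopes. This concern comes from HIV-1 Env and needs testing for CD45.

1. Purify one harvest on both columns and by a less selective route, with identical size exclusion, to isolate the column's effect.
2. Compare every epitope group at equal antigen capture. Avoid normalizing to another antibody, because its binding may also move.
3. Combine rankings only if binding agrees, since good folding cannot establish equivalence. Otherwise, standardize on the route preserving your target epitopes.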